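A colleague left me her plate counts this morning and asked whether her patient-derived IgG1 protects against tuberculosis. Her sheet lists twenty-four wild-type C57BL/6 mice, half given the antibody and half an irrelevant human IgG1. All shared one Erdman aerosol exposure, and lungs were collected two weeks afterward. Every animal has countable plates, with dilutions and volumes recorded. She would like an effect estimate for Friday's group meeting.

Human antibody and a two-week harvest make me stop to check the recipients. In FcγR-humanized mice, untreated lung burdens can still be low at that point, so a small effect might reflect limited room to detect protection. For those animals I would suggest day 21 with a second injection midway. Her sheet says wild-type C57BL/6, though, and two weeks is a workable endpoint in that strain. I can analyze these counts as they stand.

For each mouse, I will divide colonies by the volume plated, then multiply by the dilution factor and the total homogenate volume. I will take log10 of the result and plot every animal. All the lungs gave counts, so there is nothing to censor.

Next I will subtract the treated mean from the control mean and obtain a 95% confidence interval by Welch's method. Raising ten to that difference gives the fold reduction.

If the interval lies above zero, I will report protection at two weeks. If it spans zero, I will say how large a benefit remains plausible. The harvest date gives me no reason to request a repeat.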